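Dear student,

A flat biosensor trace is easily mistaken for binding that has reached equilibrium. Yet some antibodies leave the sensor faster once they catch their antigen, so that loss offsets gain. A reference sensor in plain buffer misses the extra shedding, and binding reads low.

Consider also gene-delivery vectors printed as tiny islands, each meant to supply the cells landing on it. Rinsing around the time of seeding can increase cross-contamination, possibly by sweeping vector or loose cells next door. The triggers differ, but in both cases we trust material to stay where it began. Now to your proposal.

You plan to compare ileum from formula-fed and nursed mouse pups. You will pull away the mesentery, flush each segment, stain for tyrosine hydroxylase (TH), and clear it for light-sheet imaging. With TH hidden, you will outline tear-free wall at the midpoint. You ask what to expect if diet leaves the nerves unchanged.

You are trusting layers to stay together through pulling and rinsing, and any unseen departure will be read as biology. Your sensor is the submucosa, your antibody is the outer muscle with its myenteric plexus, and your handling is the rinse. Peeling lowers total TH signal, and probably the mean, so unequal damage could produce a false diet effect. So could bright incoming axon bundles, which you may include while TH is hidden.

You can neither anchor this layer like an antibody nor skip the washes, so select what survives. Stay blind to diet, but turn TH on. Examine a 3D surface reconstruction from every side, however sound the gut looks, and keep only wall with both myenteric and submucosal plexuses complete. Remove bundles by following them in from outside, then compare the excluded fraction between diets.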